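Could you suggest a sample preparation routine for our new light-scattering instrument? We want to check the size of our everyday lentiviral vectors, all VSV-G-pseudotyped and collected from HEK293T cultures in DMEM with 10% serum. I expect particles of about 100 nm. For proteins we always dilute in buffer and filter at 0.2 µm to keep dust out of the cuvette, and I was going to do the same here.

Filter the buffer, but size the vector unfiltered, alongside an aliquot dispersed with serum. These vectors cluster when serum protein is scarce relative to virus, so expect a peak near 400-500 nm. Your protein routine would remove that peak and about half the p24 capsid protein, leaving a misleading picture of the harvest.

Make two tenfold dilutions in prefiltered, calcium-free PBS. Bring one to 10% v/v fetal bovine serum, which breaks up the clusters, and add none to the other. Prepare a vector-free blank for each, because serum also scatters light. Work promptly and below pH 7.4.

Read all four, then pass them through 0.2 µm filters and read again without changing attenuation or measurement position.

If the large peak withstands serum, dilute further at 10% serum, then try anti-VSV-G pull-down on protein A/G beads, with a beads-only control, before naming it. If serum removes it and the signal above the blank survives filtration, log it as clustered vector and report the unfiltered size.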